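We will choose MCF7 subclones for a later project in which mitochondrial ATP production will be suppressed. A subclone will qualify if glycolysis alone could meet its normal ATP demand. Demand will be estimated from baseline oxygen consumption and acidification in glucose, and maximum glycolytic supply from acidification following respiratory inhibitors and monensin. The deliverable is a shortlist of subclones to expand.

Shortlist a subclone directly only when its glycolytic capacity comfortably exceeds demand even after its sugar-free signal is taken away. Under these drugs, MCF7 cells without sugar can display an apparent capacity of approximately a sixth of that with glucose. Routine corrections do not remove this floor, so a simple comparison of capacity with demand could pass a marginal subclone on acid that may not represent ATP supply.

**Collect the data.** Allocate each subclone to 10 mM glucose wells and to wells with 2 mM glutamine as sole fuel, beside cell-free blanks. Withhold fuel for 25 minutes, then supply it and record the baseline. Deliver 1 µM rotenone plus 1 µM myxothiazol, and afterwards 100 µM monensin.

**Calculate demand.** Sum oxidative and glycolytic ATP production in glucose wells before the drugs to obtain D. Subtract no floor here, since it is measured in a different state.

**Calculate supply.** Obtain capacity C from the glucose wells as usual. Where post-monensin glutamine wells clearly exceed blanks, record their apparent capacity as F, in the same units. Where they match blanks, set F to zero after verifying cell attachment and a response in glucose wells.

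**Tabulate both margins.** List F, C, C − F, C − D and C − F − D, and give any total capacity or flexibility score in both forms. The reduced values are a stress test that has not been shown to give true capacity.

**Sort the subclones.** Accept those for which C − D is much larger than F, and reject those with C clearly below D. Hold the rest for lactate measurement.

**Resolve close cases.** Measure lactate release and proton production across an identical post-drug interval in both glucose and glutamine wells. Keep values with roughly one lactate per proton. Where acid is clearly greater, remove the excess from those wells' capacity. Expand the subclones whose resulting capacity in glucose still exceeds D.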